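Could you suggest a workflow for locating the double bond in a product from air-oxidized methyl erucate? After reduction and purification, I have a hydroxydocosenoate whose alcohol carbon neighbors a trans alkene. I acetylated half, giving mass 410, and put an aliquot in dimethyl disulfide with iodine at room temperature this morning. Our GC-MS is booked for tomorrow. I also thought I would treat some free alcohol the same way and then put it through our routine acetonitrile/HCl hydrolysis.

Move the acetate's booking to day four, since it will barely have reacted tomorrow. Even then, don't build your search around the usual adduct at 504. Allylic acetates chiefly undergo replacement of acetate by methylthio, giving two positional isomers that are still alkenes. Yours will weigh 398 and should account for around 60%. Tris(methylthio) products, at 492, should reach only about 25%.

Also drop the hydrolysis. Your free alcohol should deliver mainly the conventional bis(methylthio) adduct in a day, but the acid would destroy it, leaving mostly thioethers with some dienes and tris material.

Here is how I would proceed.

1. Set aside untreated sample now. Hydrogenate it over Adams' catalyst without prior hydrolysis, prepare the acetylated methyl ester, and find the oxygen by its alpha-cleavage fragments.
2. In the four-day run, pull out 398 and examine every scan across the signal. The isomers tend to coelute, so describe anything unresolved as a mixture. A lesser peak eluting earlier with the same ions is likely cis.
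3. Work out what lies on either side of the three allylic carbons. If these are carbons 12 to 14, the sides weigh 199 and 113. Each thioether shows one side plus 86, so you would see 285 or 199. Seeing both does not mean your isolate was impure.
4. Seek support from the tris stereoisomers, which break between sulfur-bearing carbons to give each side plus 60, here 259 and 173.
5. Run the thioether fraction in CDCl3. Look for alkene protons around 5.17 and 5.40 ppm with 15 Hz coupling, plus methine and S-methyl signals around 2.99 and 1.97.
6. Combine the results. The thioethers identify three carbons, the oxygen claims one end, and your double bond joined the remaining pair.

My percentages are rough and not widely tested, so follow the reaction with aliquots if you warm it, extend it or change the iodine.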